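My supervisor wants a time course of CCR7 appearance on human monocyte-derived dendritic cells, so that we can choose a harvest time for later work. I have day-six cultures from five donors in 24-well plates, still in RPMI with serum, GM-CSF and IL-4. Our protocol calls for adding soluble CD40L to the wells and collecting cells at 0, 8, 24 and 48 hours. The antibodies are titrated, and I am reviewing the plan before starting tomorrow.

The IL-4 in those wells made me pause. When cells are matured with TNF-α alone, even a little carryover restrains CCR7, and I would wash thoroughly before continuing in GM-CSF and TNF-α. Our stimulus, however, is CD40L. With that signal, IL-4 makes little or no difference to CCR7, so I can follow the protocol as written.

1. I will inspect the cultures and confirm CD1a and DC-SIGN on a spare well from each donor, to establish that differentiation worked.
2. I will assign separate wells to each harvest, with an unstimulated partner for each. That avoids repeatedly disturbing one culture and will reveal any spontaneous maturation.
3. I will take the baseline sample and add CD40L at our usual working concentration straight into the existing medium. Controls will receive the same volume of diluent.
4. At each time, I will gather both floating and loosely attached cells, so that the sample represents the whole well.
5. I will stain for viability, CCR7, CD83 and CD25, keeping staining time, temperature and cytometer settings constant. A fluorescence-minus-one control will set the CCR7 gate.
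6. I will plot the positive fraction and median intensity against time for each donor, then choose the earliest harvest that gives consistently high CCR7 with good viability.

The evidence that CD40L-induced CCR7 is largely indifferent to IL-4 is narrow. Anyone wanting local confirmation could compare washed cells with and without added IL-4, but that need not delay this run. I will record the medium composition, since IL-4 can increase IL-12p70 with CD40L and that could matter if we later assay the supernatants. For tomorrow's question, the plates are ready as they are.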